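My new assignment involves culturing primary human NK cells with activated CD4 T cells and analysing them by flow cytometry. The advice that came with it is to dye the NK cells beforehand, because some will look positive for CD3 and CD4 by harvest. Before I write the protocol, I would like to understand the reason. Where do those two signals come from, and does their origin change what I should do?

The CD3 comes from the T cells: it transfers to a fraction of the NK cells during contact. The dim CD4 on many NK cells is less settled, since it may arrive the same way or be made by the NK cells themselves. Either way, a CD3−CD56+ gate would throw out real NK cells, whereas a dye applied beforehand identifies them whatever the source of either signal. I will label my NK cells with CFSE before mixing, then gate on live, CFSE-positive singlets, allowing for dye dilution and excluding neither CD3 nor CD4.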